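# Measuring versican and aggrecan G1 after anion exchange

In aneurysmal human aorta, where proteoglycans are partly cleaved, the N-terminal G1 domains of versican and aggrecan give less peptide signal in the high-salt anion-exchange fraction than in the unfractionated extract. Mass spectrometry of that fraction alone therefore under-represents this tissue's G1, despite overall proteoglycan enrichment. C-terminal G3 signal tends to rise, and whole-protein values can hide the G1 loss.

The salt gradient separates versikine, versican's cleaved G1 fragment, from the glycosaminoglycan-rich late peak, removing a source of G1 peptides. Aggrecan probably loses cleaved G1 in the same way, although residual glycosaminoglycan might also impair digestion or peptide recovery. In general, a purification that selects for glycosaminoglycans under-recovers fragments lacking them, unless they bind some other way. Increased cleavage can then look like reduced protein.

Dialyse the guanidine extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and reserve an aliquot before fractionating. Measure total extractable G1 there. This gives more G1 signal for both proteins, but forgoes enrichment of large versican, biglycan, decorin and lumican. A workable way to fractionate the remainder on DEAE is to collect an early peak at 250–600 mM NaCl and a late peak at 650–900 mM, locating them by absorbance at 280 nm and a dimethylmethylene blue assay.

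Deglycosylate the samples and digest them overnight at 37 °C with trypsin at 1:10 enzyme to protein. Compare peptide intensities in 50-residue bins, and report domains alongside whole-protein values. This reveals regional changes that totals miss, although glycosaminoglycan-rich regions remain poorly covered and G3 peptides cannot distinguish intact molecules from fragments.

The pattern rests on limited data from thoracic aneurysm extracts run on DEAE Sepharose. Less cleavage or different pooling could change it, so a net G1 loss shouldn't be assumed in healthy aorta or other tissues. With similar material, keep the extract, flow-through and early peak by default, and examine domains separately.

Before relying on the late peak alone for G1, immunoblot equal protein amounts of deglycosylated extract, flow-through and both peaks with a G1 antibody, using two or three samples per study group. Look for small G1 bands that are prominent in the extract but depleted from the late peak.

Late-peak enrichment and whole-protein values work for biglycan, decorin and lumican in aneurysmal aorta. The late peak is also right when you want large versican depleted of versikine, or when G1 lies mostly in large species that this peak enriches in every group. Otherwise, measure G1 in the unfractionated extract.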